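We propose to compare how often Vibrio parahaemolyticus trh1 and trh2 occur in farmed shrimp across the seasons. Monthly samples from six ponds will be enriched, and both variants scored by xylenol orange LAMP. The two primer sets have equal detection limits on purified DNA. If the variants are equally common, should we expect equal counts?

My concern as reviewer is that each count requires two successes, the reaction and the step that displays it. Failures of the second get blamed on the first. In fungal mating assays, normally fusing mutants can look fusion-defective, probably because their fusion products never grow into countable colonies.

Here the display is acidification below about pH 6.7. If one primer set struggles to get there, its variant will seem scarcer, and you will credit ecology.

Shrimp extracts can yield trh1 product with no colour change, despite good limits on purified DNA. Please test both of your sets in replicate shrimp portions spiked with 1–10,000 CFU and enriched, comparing colour, gel and qPCR. For any lagging set, retest colour-negatives by qPCR before comparing frequencies.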